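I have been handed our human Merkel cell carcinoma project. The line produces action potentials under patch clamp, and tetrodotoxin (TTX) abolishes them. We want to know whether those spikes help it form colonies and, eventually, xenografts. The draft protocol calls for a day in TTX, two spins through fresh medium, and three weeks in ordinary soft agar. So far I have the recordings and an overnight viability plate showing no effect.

What will these cells be doing during the three weeks that count? The spins remove the TTX, so they will be free to fire. They may even fire more than controls, since neurons compensate for prolonged silence and overshoot on release. I could be stimulating the very group I have labelled as inhibited. Above all, I need the blocker present while the colonies grow.

1. I will plate three arms: vehicle, 1 µM TTX in the agar and every feed, and the draft's one-day exposure. First I will confirm that this concentration silences the line.
2. I will count colonies, since unchanged overnight viability says little about them. A non-excitable line will get the same treatments and should not respond.
3. I will blot for phospho-CREB, an activity marker, before treatment, during block and at several times after the spins. I will also patch washed cells to look for extra spikes.
4. TTX is too toxic for systemic use, so for xenografts I will express PSAM4-GlyR and luciferase. This chloride channel's effect depends on the chloride gradient, so I must verify that its ligand, uPSEM817, suppresses firing.
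5. I will pilot 0.3 mg/kg intraperitoneally, five days a week, comparing ligand and vehicle in tumours with and without the channel. If withdrawing ligand makes activity overshoot, I will shorten the gaps.
6. Dosing will start on day three to test outgrowth, or at injection to test initial establishment.

If verified, sustained inhibition reduces growth and the specificity controls are unaffected, I will conclude that firing promotes growth. Extra colonies in the washed arm would fit that conclusion.

The evidence for this reversal is limited and comes from mouse lung cancer, so Merkel cells need their own check. Nor can I simply rest them before plating, because the duration of any rebound is unknown.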